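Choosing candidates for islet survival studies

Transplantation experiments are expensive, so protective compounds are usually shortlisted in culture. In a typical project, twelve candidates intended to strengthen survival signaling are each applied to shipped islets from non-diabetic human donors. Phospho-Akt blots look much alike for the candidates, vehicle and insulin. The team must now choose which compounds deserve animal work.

No candidate should be rejected until a positive control works. These islets are frequently insulin resistant, owing partly to continual mTOR/S6K1 feedback, so flat blots may conceal useful compounds.

Ease that feedback with MSDC-0160 (pilot 10, 20 and 50 µM) during a 90-minute exposure to 100 ng/mL IGF-1. Since reports conflict, establish in-house that Thr308 and Ser473, normalized to total Akt, rise above vehicle and ligand alone. Then retest every candidate with and without IGF-1 before ranking, because a sensitizer may reveal itself only when ligand is present.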